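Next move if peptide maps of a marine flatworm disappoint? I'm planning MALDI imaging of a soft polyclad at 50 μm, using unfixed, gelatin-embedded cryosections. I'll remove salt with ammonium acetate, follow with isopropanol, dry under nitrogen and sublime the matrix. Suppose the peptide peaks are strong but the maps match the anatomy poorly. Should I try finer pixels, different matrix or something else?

Best answer: Look first at where a fragile, wet mesh is left to dry. Each emptying pore holds a meniscus, and the narrower the pore, the harder that meniscus pulls. The mesh may tear before any measurement begins.

In planarians, this is probably what cracks rinsed sections and disrupts 50 μm maps. Your worm is similarly soft, so suspect the same, though it needs checking. Finer pixels would only resolve the fragments, and you might wrongly decide that the peptides don't follow the nerves. Photograph a section before rinsing and after drying to look for new splits.

If you find them, don't count on a desiccator, which also cracks planarian sections. What minimizes their cracking, with neuropeptides still detectable and localized, is supercritical CO₂ drying directly from isopropanol. Keep your section submerged in the dryer, flush with liquid CO₂ for 4 min, hold above 31 °C and 1200 psi for 4 min, and vent slowly while warm. Run an adjacent section under nitrogen. If the change helps, you should see fewer cracks, usable peptide intensity and no extra signal outside the tissue.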